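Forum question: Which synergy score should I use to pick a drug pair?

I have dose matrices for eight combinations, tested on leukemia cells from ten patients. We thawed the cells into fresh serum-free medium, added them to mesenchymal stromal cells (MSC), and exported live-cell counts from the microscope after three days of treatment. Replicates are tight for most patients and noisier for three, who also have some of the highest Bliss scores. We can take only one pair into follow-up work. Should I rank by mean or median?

Best answer: Your counts come from software outlining individual cells on a flat stromal layer. Adding primary leukemia cells in fresh medium can detach that layer, producing mixed clumps that defeat segmentation. The resulting errors can look like synergy, and neither average repairs them.

Before ranking, open the coculture vehicle images for all ten patients. Look for holes, clumps and low MSC counts, particularly in the noisy three. Stroma-only wells stay intact and prove nothing here. Keep the sound screens and repeat any with strong detachment.

For those repeats and all future runs, rinse spare MSC dishes at about 70% confluence and give them serum-free screening medium for three days. Centrifuge the collected medium and immediately suspend your thawed cells in the undiluted supernatant. Gently add one volume to the two volumes already in each well, then dose after 24 hours.

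Keep inspecting, because this only reduces detachment. The evidence is thin, so confirm that both media give similar responses when the layers hold. Then rank by median across sound screens.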